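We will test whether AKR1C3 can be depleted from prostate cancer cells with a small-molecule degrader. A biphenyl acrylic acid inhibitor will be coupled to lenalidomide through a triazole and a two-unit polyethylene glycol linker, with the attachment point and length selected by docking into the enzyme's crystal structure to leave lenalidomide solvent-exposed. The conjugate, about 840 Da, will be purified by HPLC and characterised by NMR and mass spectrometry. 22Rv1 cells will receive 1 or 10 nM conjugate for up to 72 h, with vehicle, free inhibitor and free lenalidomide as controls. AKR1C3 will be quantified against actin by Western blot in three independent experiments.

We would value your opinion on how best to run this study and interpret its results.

A degrader of this kind binds AKR1C3 at one end and cereblon at the other, bringing about ubiquitination and proteasomal destruction of the enzyme. Each molecule can act repeatedly, so partial occupancy can be enough.

The added bulk could hinder binding if the linker pointed into the pocket wall. Here the attachment point and length were chosen from the structure to carry lenalidomide into solvent. Docking does not guarantee affinity, but a modest loss would be tolerable, so I see no reason to redesign the conjugate.

The study is sound to run as proposed. Sample at several times, such as 4, 24, 48 and 72 h, with matched vehicle, use the free compounds at equal molarity, and quantify within the blot's linear range. Reproducible loss of AKR1C3 with the conjugate, but with neither free component, would show depletion that depends on linking them. Rescue by brief proteasome inhibition or excess lenalidomide would then support the intended mechanism. Unchanged levels would mean only that the conjugate is ineffective at these low concentrations.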